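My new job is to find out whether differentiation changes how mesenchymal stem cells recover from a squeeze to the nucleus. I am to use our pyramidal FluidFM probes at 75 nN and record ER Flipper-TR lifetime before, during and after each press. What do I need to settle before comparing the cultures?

I can't assume that unloading starts recovery. HeLa cells show a further lifetime increase when a pyramid leaves a deeply indented nucleus, and I need to learn whether stem cells do too. Keeping hold and retraction settings constant, I'll pilot both cultures and calculate first-after-withdrawal minus last-in-contact for each cell's envelope, ER and contact site. A jump beyond the noise and trend under load must not be fitted as relaxation. If I see one, I'll move to sharpened cylinders, although they distort nuclei more and puncture sooner. Otherwise, the pyramids stay.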